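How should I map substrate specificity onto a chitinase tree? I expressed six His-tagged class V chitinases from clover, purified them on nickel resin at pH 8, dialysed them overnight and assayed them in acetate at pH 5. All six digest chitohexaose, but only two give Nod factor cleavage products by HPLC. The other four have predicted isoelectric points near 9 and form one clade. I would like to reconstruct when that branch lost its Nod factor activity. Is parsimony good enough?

Retest the four negatives first, because any reconstruction will inherit their errors. A chitinase handled your way can digest chitin oligomers while its Nod factor activity goes undetected. Your clade might simply share a sensitivity to the protocol.

Lyse cold at pH 7.5 in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. Raise the imidazole to 20 mM for washing and 600 mM for elution, keeping that pH. Immediately mix the eluate with an equal volume of glycerol and bring it to pH 7.0 with 500 mM sodium acetate, pH 4.0. Skip dialysis, since strong dilution into the reaction takes care of the imidazole.

Incubate fresh enzyme at 0.25 µg/mL with 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, 0.5% DMSO and 10 µg/mL BSA for 12 hours at 37 °C. Include an empty-vector preparation and confirm products by mass spectrometry.

Support for this recipe is limited to one enzyme, so try other pH values and Nod factor structures on any remaining negatives before coding them as losses.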